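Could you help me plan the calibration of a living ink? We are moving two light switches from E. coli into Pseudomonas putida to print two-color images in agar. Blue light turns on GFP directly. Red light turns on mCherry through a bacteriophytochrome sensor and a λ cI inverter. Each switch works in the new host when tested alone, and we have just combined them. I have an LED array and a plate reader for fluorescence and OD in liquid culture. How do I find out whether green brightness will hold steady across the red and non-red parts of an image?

Most people would first turn both lights on and look for a drop in GFP, taking the blue-only culture as the undisturbed reference. But that reference is full of cI, because the inverter makes the most repressor when mCherry is off. High cI can lower expression from a circuit with no designed cI target, so green could be dimmest where there is no red. The evidence for this comes from one E. coli strain and the mechanism is unresolved, so check both direction and size in your host.

1. Write out the expected cI level for each condition. It is high in darkness and blue alone, and low in red alone and both colors. Provisionally expect less GFP in blue alone than in both. Confirm that your green switch uses no cI, since two cI inverters would share a pool and need both lights for either output.

2. Read both reporters across a grid of intensities, including zeros. Sample red around 1–2 µW/cm², where these sensors can be half activated, and watch for activation by strong blue. For pulses, average intensity is peak intensity times the fraction of time on.

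3. At a fixed blue level that gives clear GFP, divide background-corrected GFP per OD with red by the same quantity without red. A ratio above one suggests repressor-associated suppression, and one below it suggests mCherry burden. A ratio near one could mean independence or cancellation.

4. Repeat with the same red sensor lacking the inverter. If GFP stops depending on red, the inverter is implicated. This version responds to light in reverse and may give several times less output, so it does not match burden.

5. If doubt remains, keep the inverter and delete mCherry. This check is untested, but suppression should persist while reporter burden vanishes.

If green varies too much for printing, try an inverter-free red switch, invert the red mask accordingly, and confirm the calibration in agar.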